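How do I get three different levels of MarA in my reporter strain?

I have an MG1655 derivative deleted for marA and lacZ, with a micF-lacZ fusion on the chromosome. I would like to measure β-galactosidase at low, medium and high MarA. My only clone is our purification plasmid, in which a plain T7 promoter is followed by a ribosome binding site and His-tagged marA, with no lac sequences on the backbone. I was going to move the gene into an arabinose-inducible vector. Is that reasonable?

A quick IPTG series on this plasmid would give you cultures labeled low, medium and high that all contained about the same amount of MarA, possibly none. Such a series is worth trying before cloning when the vector is high-copy T7lac, which can give adjustable, above-native expression even without T7 polymerase. But IPTG acts by releasing LacI from a lac operator, and your plasmid has no operator. Go ahead with the arabinose vector, then choose your three inducer concentrations from an immunoblot.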